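"No ribosomal fragments, so no collateral damage." That is the quick reading of a gel from cells carrying Cas13d, an RNA-cutting enzyme, and it can be badly wrong. Some versions upset many genes without breaking ribosomal RNA, possibly because their tastes in RNA differ.

Now consider motor proteins on a microtubule. Microscopists estimate their coverage from diffraction, which arises when they sit at regular intervals. Let them sway and the signal fades, though every motor is still attached. In both cases we meant to ask one question, and our method slipped in another.

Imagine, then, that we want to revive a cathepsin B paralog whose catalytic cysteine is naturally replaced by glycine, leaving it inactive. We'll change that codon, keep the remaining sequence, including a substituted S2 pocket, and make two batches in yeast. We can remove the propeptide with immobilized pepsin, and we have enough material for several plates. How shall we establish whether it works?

Notice that we're testing an unusual member of a family, just the sort to fail a hidden second question. You might propose demanding inhibition by E-64. But that asks whether it binds like its relatives, much as the gel asked about substrate preference and diffraction asked about order. We could hear "no" and throw away our success.

And a restored paralog really can cut proteins while resisting E-64, refusing the probe DCG-04 and rapidly eating itself. We don't know why it resists, or how common that is. So activate briefly, using a time course crowded into the first five minutes. Stop with 10 µM pepstatin A, spin out the beads and read Z-Phe-Arg-AMC cleavage right away. Treat the inactive parent identically, and make sure it survives. If cleavage repeats and tracks processing and concentration, while parent and pepsin-only wells stay flat, call it rescued, even with poor inhibition.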